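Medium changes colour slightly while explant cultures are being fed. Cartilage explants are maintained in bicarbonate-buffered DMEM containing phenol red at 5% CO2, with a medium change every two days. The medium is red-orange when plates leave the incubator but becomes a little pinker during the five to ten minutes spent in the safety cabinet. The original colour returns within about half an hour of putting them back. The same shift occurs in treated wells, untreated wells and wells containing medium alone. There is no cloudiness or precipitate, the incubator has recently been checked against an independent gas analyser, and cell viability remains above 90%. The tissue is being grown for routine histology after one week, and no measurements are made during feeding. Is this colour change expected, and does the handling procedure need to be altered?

Yes, the colour change is expected, and the procedure does not need altering. Room air contains far less CO2 than the incubator, so CO2 leaves the medium, the pH rises slightly and the phenol red turns pinker. This reverses back in the incubator, and the same shift in wells without tissue confirms that it is ordinary buffer behaviour.

Five to ten minutes of this every two days should have no bearing on cartilage histology at one week. If you ever have a large batch to feed, take out one or two plates at a time and keep the medium bottle capped between uses.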